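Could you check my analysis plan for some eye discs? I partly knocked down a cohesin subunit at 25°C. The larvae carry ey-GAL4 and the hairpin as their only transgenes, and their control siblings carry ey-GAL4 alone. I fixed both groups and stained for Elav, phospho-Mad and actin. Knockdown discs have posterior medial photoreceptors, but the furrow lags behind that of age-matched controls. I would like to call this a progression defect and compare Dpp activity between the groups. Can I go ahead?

Yes, your two groups are the right comparison. Extra genotypes become necessary when signaling is read from a transgene such as dpp-lacZ, which can worsen a partial knockdown while leaving controls normal. Your readout is an antibody applied after fixation, and the larvae carried no reporter, so the measurement could not have altered their development.

Posterior medial photoreceptors show that the furrow initiated, and its lag supports your reading of impaired progression. Proceed as follows.

1. Code the slides so that you score them blind.
2. Record whether each disc has a furrow, measure its eye field, and divide the Elav-positive area by the eye field area. Note whether the lateral edges trail the center.
3. Image phospho-Mad with identical, nonsaturating settings. Subtract background and align the intensity profiles on the furrow, since its position differs between groups.
4. Compare peak intensity and band width, treating each larva as one replicate.

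Before attributing the defect to the cohesin subunit, do the usual confirmation with an independent hairpin and a rescue construct. The slides you already have are suitable for the Dpp comparison.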